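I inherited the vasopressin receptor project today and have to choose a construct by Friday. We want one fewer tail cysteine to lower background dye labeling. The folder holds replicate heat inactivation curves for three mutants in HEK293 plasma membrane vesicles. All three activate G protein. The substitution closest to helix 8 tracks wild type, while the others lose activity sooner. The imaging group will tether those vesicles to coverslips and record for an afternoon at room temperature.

I should take the mutant that tracks wild type and move on to a labeling trial.

Its position did make me pause, since cysteines near helix 8 are often palmitoylated. If I were supplying purified receptor, a reassuring membrane curve would not be enough. Missing palmitate can go unnoticed until the protein enters a micelle, and a mutant that looks weak beforehand can turn out fine. In that case I would purify all three, rank them in the final detergent, and locate the modification directly.

But the vesicles themselves go onto the coverslips. The receptor will be imaged in the bilayer in which its stability was measured, so there is no transfer into detergent to upset the order. Purifying the panel would answer a question we do not have.

What remains is routine. I will confirm that labeled vesicles still activate G protein after an afternoon on the bench and that the dye background has fallen. My handover will make no claim about which cysteine carries palmitate, because these curves cannot tell me.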